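Seven genes are all that standard typing reads in Staphylococcus aureus. Mice can arrive from the supplier with bacteria that match your experimental strain at every one, so you may credit your strain with colonies that were there all along.

Or take an antibody sold as seeing two phosphates on myosin light chain. On blots it also sees a mutant with one, probably because it mainly needs that particular phosphate, which is rarely alone in nature. Both tests look exclusive until an unanticipated candidate turns up.

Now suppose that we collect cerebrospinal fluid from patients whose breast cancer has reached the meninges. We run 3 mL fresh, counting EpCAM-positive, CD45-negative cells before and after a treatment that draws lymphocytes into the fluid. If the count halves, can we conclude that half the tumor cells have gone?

We are trusting a signature to belong to one population, and any other owner will be mistaken for it. Here the signature is CD45, and a match means rejection. In blood, some tumor cells carry CD45, possibly from leukocyte vesicles. In this fluid that's only a suspicion, but cells that had gained it would seem to have disappeared.

To find out, identify white cells with pooled CD3, CD14, CD16, CD19, CD20 and CD56, and let CD45 merely subdivide the EpCAM-positive cells. Save lineage-positive, EpCAM-positive events separately, since tumor cells can bear the first three markers too. Image them, ideally check copy number, and compare verified totals across the two visits.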